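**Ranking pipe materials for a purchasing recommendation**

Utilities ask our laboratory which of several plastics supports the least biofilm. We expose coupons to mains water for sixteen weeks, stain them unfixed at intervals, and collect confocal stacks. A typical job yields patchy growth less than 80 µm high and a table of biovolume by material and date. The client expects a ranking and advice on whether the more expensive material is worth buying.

The usual first move is to rank by final biovolume. However, clusters may stain only externally even in thin, patchy films, so heavily colonised plastics can tie with cleaner ones.

1. View the largest clusters in XZ and YZ for every material and date, because projections can disguise hollow shells.
2. Reserve half of each imaged coupon before staining, so that an independent measurement describes the same growth.
3. Sonicate that half for about three minutes in filtered, dechlorinated water, then scrape, rinse and pool. This releases buried cells.
4. Measure cells by flow cytometry and assay intracellular ATP. Multiply each concentration by pooled volume and divide by sampled area, so that coupons are comparable.
5. Where clusters are hollow and the measures disagree, base the recommendation on counts and ATP, because biovolume is then only a lower bound. Check dispersal, since remaining clumps depress counts.
6. Validate stronger staining against counts before relying on it. Poor dye penetration is the likely cause, but light attenuation and real cavities also darken cores.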